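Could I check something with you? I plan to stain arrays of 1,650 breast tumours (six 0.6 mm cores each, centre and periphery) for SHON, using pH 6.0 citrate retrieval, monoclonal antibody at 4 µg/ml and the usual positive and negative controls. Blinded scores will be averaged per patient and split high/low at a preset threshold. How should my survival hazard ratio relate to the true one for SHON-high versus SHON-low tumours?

Tissue arrays were established largely on solid carcinomas, including breast cancers stained for markers such as oestrogen receptor. They rely on small cores containing enough tumour cells, and on differences between patients exceeding the sampling error within a tumour. These tumours should meet the first condition, but SHON could be patchy enough for a core to misrepresent its source.

Averaging six cores from centre and periphery greatly reduces that risk. As a rough illustration, even if variance between cores equalled variance between patients, six independent cores would raise reliability from 0.50 to about 0.86. Neighbouring cores are correlated and some will be lost, so the gain will be somewhat smaller, but misclassification should still mainly affect tumours near the threshold. Erasing a real association would require something like expression confined to rare foci that all six cores usually miss, and nothing given suggests that. With blinded scoring and a preset threshold, the remaining errors should be largely unrelated to outcome and would mildly dilute the contrast.

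The observed hazard ratio should therefore lie in the same direction as the true one and reasonably close to it, probably a little nearer 1, with precision set mainly by the number of deaths. The design is sound as planned.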